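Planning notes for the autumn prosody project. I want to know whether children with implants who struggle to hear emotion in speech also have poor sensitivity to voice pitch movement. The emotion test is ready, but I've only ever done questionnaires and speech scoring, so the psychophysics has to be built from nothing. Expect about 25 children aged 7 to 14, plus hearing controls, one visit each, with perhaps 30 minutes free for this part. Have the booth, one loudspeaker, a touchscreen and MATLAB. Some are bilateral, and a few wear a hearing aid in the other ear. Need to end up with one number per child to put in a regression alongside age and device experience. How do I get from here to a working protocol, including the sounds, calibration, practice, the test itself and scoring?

I'll use a three-interval odd-one-out game with rising and falling glides covering the same pitch range. This spares children from labelling direction, where high sounds tend to get called "up" even when they fall.

1. I'll synthesise 300 ms equal-amplitude harmonic complexes, low-passed at 10 kHz with 30 ms ramps, all through one MATLAB function. Each trial's glides span a random base of 100 to 150 Hz to base × 2^(rate × 0.3), with rate in octaves/s. A reference of random direction precedes its copy and reversal, shuffled, with 300 ms gaps. Children pick which of the last two differed. Roving each interval by ±3 dB discourages loudness cues.

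2. The loudspeaker goes 1 m straight ahead. I'll calibrate to 65 dBA at head position, borrowing a sound level meter if necessary, and recheck each testing day.

3. Children should use the same devices and everyday settings for both tests. I'll keep both implants on, but remove hearing aids and plug that ear, since acoustic hearing can dominate pitch. If everyday listening becomes the question, aids stay on for both.

4. Implanted children need steep glides, so practice starts at 11 octaves/s, with three touchscreen animals and feedback, until 16 of 20 are correct. If several blocks fail I'll try 21 octaves/s, then stop.

5. The test shuffles seven rates doubling from 0.17 to 11 octaves/s (0.04 to 2.7 for controls), with ten trials per rate and direction, shifting the range if needed. Three runs of about five minutes leave room for practice and breaks. Occasional easy trials will check attention.

6. I'll fit Weibull functions of log rate to rising and falling targets separately, weighted by trial count. Children often plateau well below perfect, so I'll use loose Gaussian priors (floor 50 ± 10%, lapses 0 ± 30%) and a low criterion. Each child's score is the log rate where d′, defined as norminv(P_rising) + norminv(P_falling), reaches 0.77. Children with unmeasurable thresholds stay in at the maximum, flagged, and I'll check the regression with and without them. With 25 children, three predictors is about the limit.

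If piloting shows erratic fits, I'll switch to percent correct over five fixed rates with 16 trials each, which gives everyone a score. First I'll run adults with zero-extent glides to confirm chance performance, then pilot with a few seven-year-olds and an implant user, saving every trial. Opposite accuracy trends against base pitch for rises and falls, or worsening scores on steep falls, would suggest they're answering by height.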